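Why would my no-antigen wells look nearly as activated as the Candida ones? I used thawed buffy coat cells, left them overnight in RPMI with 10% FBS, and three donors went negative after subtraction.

My best bet is the FBS, with thawing stress adding to it. Most adults respond to Candida, so treat those three donors as uninterpretable for now. These are the causes I'd consider, in order.

1. The serum is stimulating the cells. Bovine proteins and some FBS lots raise background considerably. Switch to 5% heat-inactivated human AB serum or a serum-free medium such as AIM V, including for the thaw washes.

2. The cells are stressed. Buffy coats often sit for a day before processing, leaving granulocytes and dying cells that bind antibody. Thaw with DNase, wash twice and rest for 4 to 6 hours or overnight before stimulating. Aim for viability above 80%.

3. The gate is too permissive. CD69, CD25 and OX40 are each noisy alone, and CD154 can be after overnight culture. Exclude dead cells, doublets, monocytes and B cells, then require a pair such as CD154/CD69 or OX40/CD137, using identical gates across each donor's wells.

4. Stimulant has reached the blanks. Even traces of SEB will do this, if you use it. Plate blanks first, well away from positive controls, and replace any suspect medium.

Start with your existing files. Background that sits on a tight diagonal or disappears with stricter gating suggests a staining artefact. As a rough guide, CD154/CD69 blanks should be below 0.05 to 0.1% of CD4 cells. If yours already are, the real problem is a weak Candida response, so titrate the antigen and check that monocytes survived thawing, since lysate needs processing.

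Next, run two failed donors and one better donor in FBS versus AB serum, each with and without a rest. Use a million cells per well, with duplicate blanks, Candida and a positive control. For surface CD154, add blocking anti-CD40 at 0.5 to 1 µg/mL beforehand. Improvement with AB serum implicates the FBS, while improvement with resting points to stress.

If neither helps, use PBMC frozen within eight hours of collection and shorten the CD154 stimulation to seven hours. You could also score intracellular IFN-γ, TNF and IL-2, plus IL-17A for Candida. Cytokines can give cleaner blanks than CD154 alone, though this varies between labs, so compare both in the same wells.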